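Dear colleague,

What can agreeing replicates leave untested? Biochemists follow the fusion of two sets of membrane vesicles with fluorescent probes. A strong, repeatable signal can weaken when the sets exchange labels, possibly because some dye moves without fusion. Replicates with the original labelling never show this.

Evolutionary biologists can resample their DNA data and get a tight age for a lineage, then realign the sequences and see it move by millions of years. Every resample inherited the first alignment. In each case, the setup influences the answer and escapes the repeats. Now to your plan.

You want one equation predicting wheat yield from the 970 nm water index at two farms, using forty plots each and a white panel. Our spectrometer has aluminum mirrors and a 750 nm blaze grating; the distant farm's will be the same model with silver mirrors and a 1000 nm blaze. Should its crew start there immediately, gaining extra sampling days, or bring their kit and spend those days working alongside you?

Each farm's optics will be as constant as that labelling or alignment. An instrument offset, in either direction, would pass for a difference in canopy water and distort your equation, however many days you added.

Have them join you, because units with different optics can disagree at 970 nm even after white referencing. The biochemist and the biologist must report their alternative answers, but you can convert yours to one scale. Scan the same plots at the same moment, from wettest to driest, with matching height, view, panel and smoothing. Add the mean difference, yours minus theirs, to their values, or fit a Deming regression if it varies with the index. Use other plots on a second day to check that corrected differences center on zero.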